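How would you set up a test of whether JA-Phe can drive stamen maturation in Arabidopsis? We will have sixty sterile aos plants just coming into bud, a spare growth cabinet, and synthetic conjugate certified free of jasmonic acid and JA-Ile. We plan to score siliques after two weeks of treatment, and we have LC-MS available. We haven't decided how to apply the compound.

The usual fear is a false rescue from contaminating hormone, but your certified material answers that. Think instead about the layers separating the application site from the responding cells. When such layers admit little of a substance, its potency is underestimated, sometimes to nothing. A greasy insecticide, for instance, can leave citrus psyllids unharmed until a wetting agent is added, probably because it otherwise gets through their wax poorly.

Your conjugate has to reach anthers before the buds open, and if it doesn't, you will mistake it for inactive. Unfortunately, a wetting agent isn't enough here. Even with 0.1% Tween-20, spraying the known hormone JA-Ile produces virtually no fertility, and free jasmonic acid little, while volatile methyl jasmonate works reliably. Restricted entry is the probable explanation.

Let JA-Ile choose your method, therefore. With at least six plants per group, compare 500 µM JA-Ile sprayed daily with JA-Ile placed inside buds, each against its own vehicle. Expect the spray to fail, and regard the other route as an experiment. Spray a further group with 440 µM methyl jasmonate in the spare cabinet to show that the plants can be rescued. Don't use whole-flower LC-MS to pick a winner, since neither the compound nor its metabolites prove arrival at responsive anthers. Count responding plants and siliques per plant, discounting stray pods that don't recur. When a route gives reproducible JA-Ile rescue, apply JA-Phe exactly that way, with all three controls beside it.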